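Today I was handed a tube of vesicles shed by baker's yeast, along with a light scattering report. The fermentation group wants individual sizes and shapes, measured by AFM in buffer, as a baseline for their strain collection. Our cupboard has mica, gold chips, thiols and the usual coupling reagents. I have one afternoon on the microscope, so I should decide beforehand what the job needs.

My biggest decision is what to stick them to. My instinct is EDC/NHS on a carboxyl/methyl thiol layer, to avoid a polycation. But hydrophobic contact and direct amide bonds probably drag membranes flat, and I could get few particles at around half their proper diameter. If they burst, or only small ones attach, no volume formula will save me. Poly-L-lysine with glutaraldehyde on mica should hold more and keep them taller, so I will start there. For rigid protein particles I would worry less.

I will cleave the mica and give it 30 minutes under 100–200 µL of 0.01% (w/v) poly-L-lysine, then 30 minutes under 100–200 µL of 0.2% aqueous glutaraldehyde. About 15 µL of vesicles goes on for another 30 minutes. Their buffer must be free of amines, which would consume the aldehydes. Every incubation ends with a thorough wash in PBS at pH 7.2. The sample stays submerged, and I will scan that day in tapping mode with a roughly 0.1 N/m cantilever.

I need height H and half-height width W from about 100 vesicles. The tip broadens them, so D = W cos θ − 2r(1 − sin θ), for tip half-angle θ and radius r, provided they are rounded and much taller than r. Their suspension diameter is then (D²H)^(1/3).

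A good average H/D could just be round debris. I will plot the ratio against suspension diameter and look for a decline, meaning that big vesicles flatten more. Then I will consult the scattering report, allowing for its bias toward large particles. Bare fields without big vesicles would suggest breakage or selective binding, and overly wide particles of normal height would suggest clumps. Either would send me to another surface, judged by agreement with independent sizes.

That check matters because the evidence is slim and comes from exosomes. I will label all shapes as immobilized, expecting H/D near 0.6–0.7 even when things go well.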